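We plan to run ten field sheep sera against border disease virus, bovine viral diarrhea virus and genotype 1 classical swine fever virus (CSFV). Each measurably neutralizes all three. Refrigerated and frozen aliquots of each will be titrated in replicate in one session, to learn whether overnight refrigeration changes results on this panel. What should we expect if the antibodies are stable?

Day-to-day assay drift is what most people would raise, but your single session removes it.

You do have one strain representing a diverse species, and narrow probes underreport variants. Antithrombin, for example, binds only certain sugar structures carrying a particular sulfate, so cells can seem free of that modification while retaining most of it. Similarly, antibodies to a CSFV-related ovine pestivirus react weakly with genotype 1 and, without genotype 2 on the panel, can be mistyped as border disease.

That could be true of your sera, but it misleads only when titers against different viruses are used to name an infection. You are comparing each serum with itself against the same virus, so any mismatch affects both aliquots equally.

Expect paired titers to agree within ordinary repeatability, usually about one twofold dilution. Keep your panel, titrate to endpoint, and check the refrigerated-to-frozen ratios for a consistent shift. This question calls for no additional CSFV strain.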